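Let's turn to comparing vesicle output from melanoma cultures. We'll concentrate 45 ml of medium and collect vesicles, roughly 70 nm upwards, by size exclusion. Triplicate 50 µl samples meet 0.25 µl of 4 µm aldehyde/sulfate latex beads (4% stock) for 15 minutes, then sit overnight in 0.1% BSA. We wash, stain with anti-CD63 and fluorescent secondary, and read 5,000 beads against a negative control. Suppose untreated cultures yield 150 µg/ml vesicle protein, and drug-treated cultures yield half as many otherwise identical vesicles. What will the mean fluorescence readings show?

We are reading fluorescence per bead, which tracks vesicle concentration only while the beads have room to spare. Our 0.25 µl of 4% stock holds about 10 µg of latex, or roughly 300,000 beads of 50 µm² each. With a few thousand 100 nm vesicles fitting on each, total capacity is roughly one to two billion vesicles.

Against that, we supply 7.5 µg of vesicle protein, very roughly ten billion vesicles or more, and half that after treatment. Both samples exceed capacity at least severalfold.

Could the short incubation keep binding proportional? Diffusion should bring roughly ten thousand or more vesicles to each bead within 15 minutes, even in the treated sample, which is comparable to or above its capacity. Inefficient sticking might preserve a small difference, but binding can also continue overnight in competition with BSA.

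We should therefore expect both means to be well above the negative control and nearly equal, with the treated sample at most modestly lower, hiding the real halving. To see it, we should run serial dilutions, from about tenfold to a thousandfold, and compare equal dilutions where fluorescence is proportional to input. We must not equalise protein first, since that would erase the difference.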